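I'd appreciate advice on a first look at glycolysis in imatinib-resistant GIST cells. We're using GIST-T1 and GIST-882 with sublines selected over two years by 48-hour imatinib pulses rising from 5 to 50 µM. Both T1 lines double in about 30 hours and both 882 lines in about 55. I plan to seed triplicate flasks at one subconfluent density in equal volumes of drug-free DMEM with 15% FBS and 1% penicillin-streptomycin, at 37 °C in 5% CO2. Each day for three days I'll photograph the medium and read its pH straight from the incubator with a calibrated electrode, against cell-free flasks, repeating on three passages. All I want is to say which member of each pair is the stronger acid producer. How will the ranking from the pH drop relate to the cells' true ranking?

The rankings should match. Within each pair, the line that consistently lowers the pH further, relative to the cell-free flasks, is the stronger acid producer.

A flask's pH reflects both output per cell and cell number, so the ranking could mislead if one line outgrew its partner. Here, though, partners start at the same density and double at the same rate. Over 72 hours, both T1 lines will expand roughly fivefold and both 882 lines roughly 2.5-fold, so cell number cancels within each pair, which is the comparison you want.

Medium, volume, serum and CO2 are also matched, so the same amount of acid gives the same pH shift, and more acid gives a larger one. DMEM's bicarbonate buffering shrinks the drops without reversing their order, so expect the clearest separation on day three. Use the electrode readings for the ranking and the photographs as a visual record. If the same member gives the larger drop across all three passages, you can name it the stronger acid producer.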